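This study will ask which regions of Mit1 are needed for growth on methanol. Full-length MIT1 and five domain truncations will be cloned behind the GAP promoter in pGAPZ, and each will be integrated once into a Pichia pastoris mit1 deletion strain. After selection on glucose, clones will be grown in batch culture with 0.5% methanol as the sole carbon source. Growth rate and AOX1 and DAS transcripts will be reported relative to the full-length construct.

Before scoring any truncation, we will establish a full-length reference that grows as well as a native-promoter control. One GAP-driven copy will not serve. It makes too little Mit1 on methanol, so even the intact protein gives slow growth and reduced target transcripts. A truncation that matched this reference would be scored as fully functional in a strain that is itself impaired.

1. We will build the reference with two GAP-driven copies, the dose that restores normal growth in this yeast. Controls will be the deletion strain with empty vector and a strain with one MIT1 copy under its own promoter.

2. We will verify copy number in two or three independent clones. Healthy growth on glucose will not count as evidence of complementation, because cells short of Mit1 can grow normally there.

3. We will follow those clones and both controls for several days on 0.5% methanol alone. If the reference lags behind the native-promoter strain, we will add one copy and repeat. If the gap remains, the whole series will move to single copies under the native promoter.

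4. We will build every truncation with the accepted promoter and copy number, again verifying two or three clones each. Clones with other copy numbers will be excluded, since a difference in dose could pass for a domain effect.

5. We will report growth rates and transcripts against both the matched full-length reference and the native-promoter control. Before attributing a defect to a missing activity, we will check that the shortened protein accumulates.

6. Any follow-up on methanol concentration will use single native-promoter copies. AOX1 and DAS expression normally peaks near 0.1% methanol, and additional GAP-driven copies do not recover that pattern.

Construction will therefore begin with the two-copy full-length strain, and the truncations will follow once the reference passes.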